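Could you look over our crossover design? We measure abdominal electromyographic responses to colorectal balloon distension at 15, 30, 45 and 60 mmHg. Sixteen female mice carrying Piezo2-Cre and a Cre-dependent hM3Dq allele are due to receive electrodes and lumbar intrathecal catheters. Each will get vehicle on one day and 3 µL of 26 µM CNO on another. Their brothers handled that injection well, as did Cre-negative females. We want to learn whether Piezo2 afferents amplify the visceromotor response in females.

Please change the animals before implanting anything. In females with hM3Dq throughout the Piezo2 lineage, that very injection, only 78 pmol, can cause dyspnea within half an hour. Activation of lung afferents is the likely but unproven cause. Brothers and Cre-negative females do not share the reaction, so their tolerance tells you nothing. Systemic dosing is no escape, because male doses are lethal and even about a hundredth as much can impair breathing. No safe, effective dose is established, whichever instrument you record with.

1. Use Piezo2-Cre mice that lack the hM3Dq allele. Injecting virus into your present females would leave the danger intact. Include males as positive controls.
2. Dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount by pilot labeling.
3. Inject the colonic muscle wall at four sites along a 1 cm segment about 3 cm from the anus, avoiding vessels and the lumen.
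4. Allow two months for expression, and schedule electrode surgery so that recovery is complete by then. Omit the catheters.
5. On each test day, record a baseline distension series, then give vehicle or 2 mg/kg CNO intraperitoneally. Randomize the order and allow washout between days. Watch breathing closely in the first females.
6. Repeat the series within one to two hours. That window comes from transgenic males, so refine it with a pilot time course.
7. Confirm mCherry in the T13–L2 and L6 ganglia and its absence from L4. Examine vagal and upper thoracic ganglia too.
8. Analyze each sex separately and test the sex-by-treatment interaction, accounting for repeated measurements.

Males may sensitize while well-labeled females do not. That could be real biology and does not by itself justify more CNO. The expectation rests on limited evidence from infusion pressure recordings, so your balloon responses may differ, and modest female effects remain possible.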